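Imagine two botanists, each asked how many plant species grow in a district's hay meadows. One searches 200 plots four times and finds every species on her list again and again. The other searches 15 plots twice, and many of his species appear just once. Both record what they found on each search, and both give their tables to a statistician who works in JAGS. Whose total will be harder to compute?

Most people pick his, but expect more trouble from hers. With a data-augmented occupancy model and a Beta(0.001, 1) inclusion prior, having almost nothing left to find makes the inclusion indicators sluggish in JAGS. Richness R-hat may land anywhere from 1.5 to infinity, even after long runs. His chains will probably agree, though on a wide and often inflated answer. Width and mixing are different things. So for her data, vary the starting indicators, look at richness chain by chain, diagnose the hyperparameters apart from it, and tell readers about any sticking that remains.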